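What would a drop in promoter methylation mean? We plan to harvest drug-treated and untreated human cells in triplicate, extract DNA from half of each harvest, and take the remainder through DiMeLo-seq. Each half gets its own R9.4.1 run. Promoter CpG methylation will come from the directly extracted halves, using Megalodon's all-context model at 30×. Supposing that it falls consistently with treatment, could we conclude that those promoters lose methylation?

Best answer. This resembles a setup in which one modification spoils the reading of another, probably by producing signals unfamiliar to the caller. That requires both to be on the same molecules. On adenine-labelled reads, this Megalodon model does lose much of its CpG accuracy, so there one uses Nanopolish or nanoHiMe and calls 6mA separately in roughly 50-bp windows.

Your CpG measurements, however, come from DNA that never meets the adenine methyltransferase, and human DNA has essentially no 6mA of its own. Megalodon calls CpGs well under those conditions. Run it as planned and compare promoters across the triplicates. A consistent fall would support a loss of methylation with treatment.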